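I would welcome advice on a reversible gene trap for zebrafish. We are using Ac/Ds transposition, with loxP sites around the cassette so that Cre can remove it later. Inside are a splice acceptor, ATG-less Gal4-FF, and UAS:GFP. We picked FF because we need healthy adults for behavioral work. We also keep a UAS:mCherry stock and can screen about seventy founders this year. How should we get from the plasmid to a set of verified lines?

Build a Gal4-VP16 version and make it your default before you raise any fish. Neither Ac/Ds nor the loxP sites change the fact that your Gal4 is made only as a fusion at endogenous levels. Gal4-FF is probably too weak under those conditions, and seventy founders could give you nothing. The toxicity of overexpressed VP16 has not been evident in trap lines, even bright ones. The evidence comes from one backbone, so check yours as follows.

1. Inject both versions side by side, using about 25 pg of plasmid with and without 25 pg of transposase mRNA as a starting dose.
2. Image at three days with identical settings. Embryos without transposase should be dark. With it, nearly all should have fluorescent cells, and 20–30% should show bright or widespread expression. If FF is dimmer, abandon it. Do not count on more founders to make up the difference.
3. Raise the brightest 20–30%. With VP16, provisionally expect 0.15 lines per screened founder, or about ten from seventy, and revise that after your first crosses.
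4. Cross founders directly to your UAS:mCherry stock. True gene traps activate both colors. Enhancer traps activate only the built-in GFP and can account for 40% or more of fluorescent candidates.
5. Identify each insertion by inverse PCR or 5′ RACE, and confirm an in-frame fusion that is inherited with the fluorescence.
6. Measure wild-type transcript in homozygotes before interpreting their behavior. Anything from almost none to about a third may remain.
7. Retest fading lines against UAS:mCherry, because the built-in reporter can be silenced while Gal4 remains active.

Expect this design to miss proteins with signal peptides. A 2A peptide might recover them, but that is untested and could remove the useful apparent bias toward insertions near the start of genes.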